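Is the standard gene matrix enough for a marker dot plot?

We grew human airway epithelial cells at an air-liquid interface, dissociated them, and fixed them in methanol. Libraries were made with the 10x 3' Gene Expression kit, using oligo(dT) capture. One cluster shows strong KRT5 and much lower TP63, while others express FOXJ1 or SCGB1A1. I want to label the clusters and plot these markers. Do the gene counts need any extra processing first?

The standard matrix is the right starting point. An extra check is worthwhile in probe-based assays such as Flex, where a gene's total is the sum of about three probe pairs. Those can differ so much that one supplies almost all the signal, which is a reason to examine them separately before interpreting totals.

Your libraries were made by oligo(dT) capture. The counts come from reverse-transcribed polyadenylated RNA, and methanol fixation does not change that. There are no gene-specific probes to inspect, filter or average.

Go ahead with the filtered gene-by-barcode matrix. Remove poor-quality cells and likely doublets, normalize for library size, and log-transform. For each cluster, let dot size show the fraction of cells in which a marker is detected and let color show its mean expression. KRT5 with TP63 supports a basal identity, FOXJ1 supports a ciliated one, and SCGB1A1 supports a secretory one. It is normal for a transcription factor such as TP63 to give far fewer counts than a keratin. Confirm each label with several additional markers.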